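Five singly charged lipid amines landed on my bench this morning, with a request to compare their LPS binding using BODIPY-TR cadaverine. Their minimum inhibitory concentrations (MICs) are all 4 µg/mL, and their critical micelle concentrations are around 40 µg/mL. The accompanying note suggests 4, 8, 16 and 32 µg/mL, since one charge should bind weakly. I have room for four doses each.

I will move the doses down to 0.5, 1, 2 and 4 µg/mL, ending at the MIC. Such amines can release plenty of probe early, then lose signal from around twice the MIC. Mixed micelles with LPS probably quench the dye again, even below the pure compound's critical micelle concentration, so the suggested doses could reverse my ranking.

Evidence for that boundary is slim, so I will first take one amine to 16 µg/mL with LPS to find its peak. I will compare only rising responses at matched molarity, reporting any falling points without fitting them.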